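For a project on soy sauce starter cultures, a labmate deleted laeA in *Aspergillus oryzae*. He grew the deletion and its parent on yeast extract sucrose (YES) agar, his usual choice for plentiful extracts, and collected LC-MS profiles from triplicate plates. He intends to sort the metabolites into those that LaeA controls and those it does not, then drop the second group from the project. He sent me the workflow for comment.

These profiles record what each strain makes on one particular food supply, and the need for a regulator can change with that supply. In *Aspergillus niger*, asperrubrol, atromentin and JBIR86 require LaeA on Czapek yeast autolysate (CYA) agar, yet the more productive YES lets them form without it. If his fungus behaves similarly, he would discard some of the very compounds he wants.

Evidence outside *A. niger* is thin, so he should run a pilot before dropping anything. He should grow both strains side by side on YES and CYA, with identical incubation and extraction, and calculate mutant-to-parent peak ratios separately for each agar. A ratio near one on YES but near zero on CYA indicates masked dependence. A compound that neither strain makes is untested on that agar.

For the main experiment, he should choose the medium where the parent produces the compounds and needs LaeA to do so, even if it gives fewer peaks. Any expected loss that still fails to show deserves a leaner medium, and hits need confirmation by complementation.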